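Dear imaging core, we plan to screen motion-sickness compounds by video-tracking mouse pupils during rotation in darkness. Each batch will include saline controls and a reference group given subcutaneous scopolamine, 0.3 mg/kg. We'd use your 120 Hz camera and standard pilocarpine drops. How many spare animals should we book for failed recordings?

Before counting spares, notice that one treatment shares a target with your eye preparation. An antagonist undermines any supporting drug that needs the same receptor, so failures gather in one arm and extra animals fail likewise.

Scopolamine blocks the muscarinic receptors through which pilocarpine narrows the pupil. Your reference mice would tend to stay too dilated to track, leaving the screen without its benchmark.

Please add brimonidine 0.2%/timolol 0.5% to the pilocarpine, to reduce the adrenergic drive that widens the pupil. Every group needs both, including saline and test compounds. Support for this is practical experience, so book a pilot first. Try 1–2 μL at injection, the same volume of 1–2% pilocarpine five minutes later, and recording fifteen minutes after that. Wick off the excess, watch for sedation, and set your spares from the pilot's failure rate.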